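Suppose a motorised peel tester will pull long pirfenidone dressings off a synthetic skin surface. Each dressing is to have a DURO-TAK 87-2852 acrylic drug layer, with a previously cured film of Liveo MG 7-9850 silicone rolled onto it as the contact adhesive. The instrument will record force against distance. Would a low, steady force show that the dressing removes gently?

The instrument records the force at whichever boundary opens. That force describes removal only if the silicone leaves the test surface. In this formulation, rolled-on silicone separates from the acrylic and stays behind, so a low reading can describe a dressing splitting apart. It follows that the inner bond must be secured first. Apply the silicone uncured to the dried acrylic and heat them at 80 °C for 20 minutes. Because 10 mg/cm² or less still lets go with this cure, use 15–20. Accept force traces only from strips that leave the surface clean.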